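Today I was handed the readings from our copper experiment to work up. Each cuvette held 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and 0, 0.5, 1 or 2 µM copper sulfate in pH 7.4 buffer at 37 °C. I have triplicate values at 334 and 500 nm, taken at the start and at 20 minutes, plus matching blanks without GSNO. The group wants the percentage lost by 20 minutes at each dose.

My first question is whether the final absorbance still represents what is left of the starting material. I know it can fail to do so when a thiol meets about 10 µM or more selenite. With cysteine, GSNO can then disappear in about five minutes, after which secondary products lift A334 to a plateau that survives subtraction of A500. Such mixtures have to be judged from the lowest point of a time course and from spectra.

The additive here is copper sulfate. These cuvettes contain no selenite, so those products cannot form, and a couple of micromolar copper contributes very little absorbance. The ordinary endpoint calculation answers the question, and I will work through it as follows.

1. I will calculate A = A334 − A500 for every sample and blank, which removes flat baseline offsets.
2. I will subtract the matching blank at each time.
3. I will check that the starting values are near 0.09 for a 1 cm path, as expected for 100 µM GSNO. A much lower value would send me back to the stock concentration.
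4. I will calculate percent lost as 100 × (A_start − A_20)/A_start for each cuvette.
5. I will report the mean and standard deviation at each dose, alongside the sample with no added copper. That control matters because trace metals in the buffer can cause some loss on their own.

I will label the result as S-nitrosothiol lost by 20 minutes. Cysteine can accept the nitroso group from GSNO, and the resulting S-nitrosocysteine absorbs in the same region, so the reading counts both.

If several doses reach nearly complete loss, I will say so without ranking their speeds, since two readings cannot separate them. The group only asked how much was gone at a fixed time, so I can finish this with the data I have.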